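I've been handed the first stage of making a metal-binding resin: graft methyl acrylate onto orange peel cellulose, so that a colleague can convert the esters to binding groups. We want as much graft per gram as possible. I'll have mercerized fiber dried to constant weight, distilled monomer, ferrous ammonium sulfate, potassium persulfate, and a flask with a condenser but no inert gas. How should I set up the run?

Air would normally worry me in a radical polymerization, but this system does just as well without nitrogen when there's a condenser on the flask.

More troubling is that the reagents will be in the liquid while most of their targets lie deep in a solid. Anything that restricts passage between the two makes the targets seem scarce. I remember that zebrafish embryos are said to respond much less to a water-soluble signalling inhibitor when left in their egg envelopes, probably because the drug has trouble crossing.

My fiber has probably made its own envelope by losing its open pores as it dried, mercerized or not. Used straight from the bottle, it would graft only a few percent. We'd get a resin with hardly any capacity, and might waste weeks adjusting the iron.

So the first operation is reswelling, which can make the difference between that and more than 80%. I'll stir 0.5 g slowly in 100 mL of water for 24 hours at room temperature. Keeping it in that water, in the hood, I'll warm it to 40 °C and give it 10–15 minutes with equimolar iron and persulfate, trying a few millimolar first. Then I'll slowly add monomer to 0.24 mol/L and hold at 55–65 °C for two hours, in air.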